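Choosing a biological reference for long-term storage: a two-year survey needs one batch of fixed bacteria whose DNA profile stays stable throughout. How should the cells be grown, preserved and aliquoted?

I would use a single stationary-phase batch, fixed briefly in formaldehyde and stored in 70% ethanol at −20 °C. Choose a strain that neither clumps nor sporulates, such as E. coli K-12. Grow it from one colony in defined medium for about 24 hours, and harvest once samples taken a few hours apart give the same distinct DNA peaks. Exponential cells give broader profiles because they are still replicating.

Wash in PBS, fix in 2% formaldehyde for 30 minutes at room temperature, and wash again, since prolonged fixation alters staining. Resuspend thoroughly, then add cold ethanol slowly while mixing, aiming for about a billion cells per mL.

Keep the suspension mixed while dispensing single-use portions of 0.5 mL into screw-cap tubes with O-rings. Make twice what you need and split them between two spark-free freezers without automatic defrost. Wash, rehydrate and stain each aliquot identically.

Two-year stability depends on the strain, so establish a baseline from several aliquots after the first week, then check peak positions, widths and proportions against beads monthly. As insurance, store part of the fixed batch in PBS with 15% glycerol at −80 °C, with its own baseline. That is also the better choice if ethanol causes clumping, and comparing the two helps distinguish storage drift from staining drift.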